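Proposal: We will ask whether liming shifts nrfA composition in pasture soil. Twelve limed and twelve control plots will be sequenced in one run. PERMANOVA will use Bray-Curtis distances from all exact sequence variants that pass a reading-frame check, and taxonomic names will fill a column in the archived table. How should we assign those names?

Review: Differences between sequencing runs are no concern, since there is only one. More interesting is that organism names will be attached to a gene with its own history. When close sequences carry unrelated labels, a classifier's votes probably scatter, and with nrfA many sequences can end up as merely Bacteria. When conclusions rely on names, it is therefore worth prefixing every rank with the gene clade.

That may well happen here, but it could affect the conclusion only if names were used to pool or discard sequences. Your distances come from every valid variant, so they would be identical if all the names were blank. Nor is there a greedy clustering step to merge distinct variants.

Train the usual naive Bayesian classifier on ordinary lineages, archive its output with the bootstrap values, and run the test as proposed.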